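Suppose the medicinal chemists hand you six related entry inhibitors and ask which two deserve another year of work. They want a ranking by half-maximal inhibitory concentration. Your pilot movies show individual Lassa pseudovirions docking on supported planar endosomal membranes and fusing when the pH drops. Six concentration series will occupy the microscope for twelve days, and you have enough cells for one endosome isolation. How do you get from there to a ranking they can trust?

Your ranking depends first on where you put the tube. Keep the endosomes at 4 °C, and tell whoever isolates them beforehand. Many of you would reach for the −80 °C freezer, but thawed endosomes can spread into malformed membranes that bind particles normally and support no fusion. What does an excellent fusion inhibitor look like? It looks exactly the same. A control will expose the problem, but it won't give you your material back.

In the refrigerator you have up to two weeks, at a cost of roughly a quarter of the fusion activity. So make membranes as you go, confirm that they look smooth, and run vehicle every day. Efficiency is fused particles over docked particles, and each point on your curve is 1 − (treated efficiency / that day's vehicle efficiency). Normalize to day one, and the last compounds will look more potent than they are.

That quarter rests on limited evidence, so let your own controls track the decline. Then fit the curves and choose your two.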